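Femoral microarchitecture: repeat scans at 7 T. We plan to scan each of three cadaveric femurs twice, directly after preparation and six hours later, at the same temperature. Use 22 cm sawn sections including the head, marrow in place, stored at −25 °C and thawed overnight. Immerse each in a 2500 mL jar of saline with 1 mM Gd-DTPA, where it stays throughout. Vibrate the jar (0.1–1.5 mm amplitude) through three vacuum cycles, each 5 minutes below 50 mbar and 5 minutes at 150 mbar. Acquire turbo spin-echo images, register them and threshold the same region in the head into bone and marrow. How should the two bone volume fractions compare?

The mineralized structure won't change measurably during six hours in saline, so any difference would have to come from something changing which voxels look dark.

Sawing and thawing can admit air, which gives no signal and distorts the local field. Bubbles could be counted as bone, then dissolve or move before the second scan. However, below 50 mbar trapped gas tends to expand twentyfold or more, and vibration with pressure cycling helps it escape. What remains shrinks when pressure is restored, and continuous immersion prevents re-entry. The head is also far from the cut, and spin-echo imaging refocuses much of the susceptibility dephasing. Shifting bone fraction by one percentage point would need changing voids to cover about 1% of your region, which is unlikely after this treatment.

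The bath also deserves thought, because Gd-DTPA could enter the marrow, brighten its water and move borderline voxels across the threshold. A rough diffusion distance over six hours is a few millimetres in soft tissue, and less through cortex or the subchondral plate. Any fluid driven in by vacuum cycling enters before the first scan, mainly at the cut. Much of the marrow signal also comes from fat, which this water-soluble chelate barely affects. You may see changes in cartilage or near the sawn end, but little inside the head.

Finally, a core that was still frozen would look dark initially and brighten later. Overnight thawing followed by preparation in a large saline bath should be sufficient for this specimen size, and your scan temperatures match. Any freezing damage is already present in both scans.

The two bone volume fractions should agree closely, roughly within a few percent of their value, with no consistent direction of change. The remaining differences should mainly reflect noise, registration and thresholding. Both are apparent, resolution-dependent fractions, but the plan is sound for assessing their repeatability.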